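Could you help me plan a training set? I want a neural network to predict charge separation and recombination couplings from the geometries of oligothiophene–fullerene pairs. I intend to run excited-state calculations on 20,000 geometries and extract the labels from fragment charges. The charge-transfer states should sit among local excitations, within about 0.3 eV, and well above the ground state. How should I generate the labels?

Most people would start with two-state fragment charge difference (FCD). With crowded excited states, however, some recombination couplings can come out tens of times above multistate values, probably through neglected mixing, while separation couplings shift much less. Your network would inherit that dependence. Findings vary among labs, so run both schemes on representative geometries, including the ground state and all low-lying excitations in multistate FCD, then add a few states. If the schemes disagree, choose stable multistate values as provisional labels, and store the two-state values alongside them.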